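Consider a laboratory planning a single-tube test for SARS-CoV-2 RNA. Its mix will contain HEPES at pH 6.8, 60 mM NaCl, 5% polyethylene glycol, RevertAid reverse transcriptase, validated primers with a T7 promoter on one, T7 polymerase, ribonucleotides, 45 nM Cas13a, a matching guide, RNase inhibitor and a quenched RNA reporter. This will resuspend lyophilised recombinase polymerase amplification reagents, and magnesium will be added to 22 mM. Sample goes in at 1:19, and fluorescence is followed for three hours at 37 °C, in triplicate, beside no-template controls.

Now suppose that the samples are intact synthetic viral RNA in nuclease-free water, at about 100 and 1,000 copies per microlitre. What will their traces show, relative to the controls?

I picture myself as one of roughly 100 or 1,000 viral RNAs entering a 20 µL reaction. The inhibitor protects me from stray RNases, but I become visible only if I am turned into amplifiable DNA.

In the first minutes I need reverse transcriptase, which prefers a pH near 8.3 and a few millimolar magnesium. It meets me in pH 6.8 buffer with 22 mM magnesium, conditions that also suit recombinase amplification and T7 polymerase poorly. If I am copied, I stay paired with my cDNA, obstructing the second primer. No separate RNase H or heating step frees it, leaving only RevertAid's modest RNase H activity.

Meanwhile, Cas13a is already present. If it finds me first, it can cut me, and a few hundred activated enzymes make too little fluorescence to see. Three hours helps less than I would hope, because the amplification mix runs down while initiation stalls. These losses multiply, and I have few copies to spare.

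I expect both concentrations to stay at or near the no-template traces, although the exact detection limit needs a titration. I would add about 0.1 U/µL RNase H, move towards pH 8 with potassium chloride and about 14 mM magnesium, and compare against separate amplification and detection steps.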